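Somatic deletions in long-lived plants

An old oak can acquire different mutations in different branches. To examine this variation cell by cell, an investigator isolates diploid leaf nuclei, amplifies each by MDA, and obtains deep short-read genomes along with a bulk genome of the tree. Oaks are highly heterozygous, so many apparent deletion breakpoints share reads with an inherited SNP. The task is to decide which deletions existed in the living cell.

Although a true deletion occupies its entire haplotype, misalignment makes occasional reads appear intact. Requiring complete agreement therefore discards almost a third of real events. Permit one intact-looking read on the deleted haplotype and no deletion reads on its partner.

The additional artifacts become rarer as support rises. For each nucleus, divide candidates with c supporting reads by sites with c phaseable reads, and fit k1 + k2·exp(−k3(c−2)) with nonnegative parameters. Adopt the smallest cutoff whose summed tail is under 10% exponential. In a new species, verify the allowance using inherited deletions.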